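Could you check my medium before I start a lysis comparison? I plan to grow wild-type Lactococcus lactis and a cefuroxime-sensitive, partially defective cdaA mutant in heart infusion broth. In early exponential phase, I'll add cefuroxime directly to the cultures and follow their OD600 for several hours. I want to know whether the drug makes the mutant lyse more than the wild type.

Curves like these arise because cefuroxime interferes with cell wall cross-linking in growing cells. As weakened cells break open, the culture loses turbidity.

Medium choice is a concern when these mutants are washed and shocked in water, since prior growth with NaCl reduces their lysis. That assay needs unsalted glucose-yeast extract broth. Your cells stay in their medium and are challenged with an antibiotic, and cefuroxime-induced lysis shows in heart infusion, so your plan is sound.

Grow both strains at 30°C without shaking to the same early exponential density. Split each culture, giving one half cefuroxime and the other an equal volume of solvent. Use the same dose for both strains, chosen to inhibit the mutant. Read the OD600 about every half hour against a broth blank, mixing gently first, and repeat with independent cultures.

Plot each reading as a fraction of the density at dosing. A plateau indicates arrested growth, whereas a sustained fall indicates lysis. Go ahead in heart infusion, and compare how far the two treated curves fall.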